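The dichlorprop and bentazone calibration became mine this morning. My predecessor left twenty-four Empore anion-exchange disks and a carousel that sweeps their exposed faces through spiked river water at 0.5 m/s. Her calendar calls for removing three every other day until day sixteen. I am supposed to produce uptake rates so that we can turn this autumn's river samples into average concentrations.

Five of the eight collections fall after day seven, and nothing shields the disks. Around that age, bare disks in moving river water can start losing their physical soundness. I could spend over half my stock on samples I can barely work up, however good my cleanup is. Nobody has pinned down the cause, and our water may differ, so I will spin a few spares and see how they handle.

Open disks will be for quick screens of one to four days. For this calibration and the autumn work, I will mount conditioned disks behind methanol-soaked, rinsed 0.2 µm polyethersulfone membranes. I will replace the water before a tenth is cleared, assaying it at both ends of each change.

I need the early collections, since even a shielded disk can be half equilibrated by day six. Fitting M(t) = M∞(1 − exp(−kt)) gives each half-time as ln(2)/k. The slope up to there, over mean water concentration, is Rs. I will use M/(Rs × t) only within the verified linear period, because overstaying biases it low.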